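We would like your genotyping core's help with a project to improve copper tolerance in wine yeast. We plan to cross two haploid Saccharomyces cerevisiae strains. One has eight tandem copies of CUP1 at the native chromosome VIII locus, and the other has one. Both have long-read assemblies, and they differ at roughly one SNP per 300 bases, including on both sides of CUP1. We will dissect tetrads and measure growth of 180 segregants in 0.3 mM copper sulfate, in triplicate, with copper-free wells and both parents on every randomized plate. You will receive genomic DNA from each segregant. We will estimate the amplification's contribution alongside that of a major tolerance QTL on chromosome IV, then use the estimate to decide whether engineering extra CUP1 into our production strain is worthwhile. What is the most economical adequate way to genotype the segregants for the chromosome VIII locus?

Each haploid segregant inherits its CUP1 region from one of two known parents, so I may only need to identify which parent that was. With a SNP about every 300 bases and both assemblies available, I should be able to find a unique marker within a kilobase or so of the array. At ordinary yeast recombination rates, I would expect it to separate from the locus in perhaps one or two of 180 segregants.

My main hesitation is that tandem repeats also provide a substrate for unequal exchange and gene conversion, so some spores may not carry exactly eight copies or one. Would a marker give me any warning if that happened often? It would not, because an array can lose several repeats while the SNPs on both sides stay unchanged. I have no measure of this array's stability through meiosis and subsequent culture, and the parental assemblies cannot supply one. If many spores scored as having eight copies actually carried fewer, the difference between marker classes could understate the benefit of extra CUP1, which is the very number you will use to decide on engineering.

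The cheapest assay I would call adequate is therefore qPCR for CUP1 against a single-copy gene in every phenotyped segregant, calibrated to both parents on each plate. That is only a few plates of reactions, and its precision should be enough to expose substantial contractions or expansions. Extract the DNA from the cultures that seed your growth plates, before copper can select for longer arrays. Then estimate the effect of measured copy number separately for each chromosome IV allele, and give most weight to the background that matches your production strain.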